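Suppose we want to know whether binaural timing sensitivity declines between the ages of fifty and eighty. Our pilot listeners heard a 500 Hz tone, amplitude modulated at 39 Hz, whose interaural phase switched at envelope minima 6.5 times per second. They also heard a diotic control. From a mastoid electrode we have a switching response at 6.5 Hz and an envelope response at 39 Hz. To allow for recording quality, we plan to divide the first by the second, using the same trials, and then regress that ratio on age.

Look at the denominator before you divide. The response to switching is not a sine wave, so it has harmonics, and six times 6.5 is exactly 39. Your measure of quality may contain part of the binaural response you are studying. If that part changes with age, it distorts your slope. No epoch is long enough to separate identical frequencies.

Call the envelope amplitude A, the harmonic amplitude H and their relative phase φ. You measure sqrt(A² + H² + 2AH cos φ), or roughly A + H cos φ for a small harmonic. You may remember that an isolated phase change briefly suppresses the 40 Hz response. With regular switching like ours, however, expect a modestly larger peak.

So what should we do? Above all, run the main experiment with 78 Hz modulation. That is the twelfth harmonic, where the series has largely faded, making the envelope response a safer quality check across conditions.

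Next, interleave diotic trials with equally large phase jumps, identical in both ears, so that monaural disruption is matched. Cut epochs containing whole switching cycles, for which four seconds will do, and average the complex spectra before taking magnitudes.

Then inspect the entire harmonic series in both conditions. In our pilot, look hardest at 32.5 and 45.5 Hz. Compare any switching peaks there with the difference between conditions at 39 Hz, since they could look trivial beside the whole response. Similar sizes make overlap plausible. Do not subtract them, because that ignores phase. Instead, take envelope encoding from the diotic trials, judge quality from nonharmonic noise bins and artifact rejection rates, and relate the switching response itself to age.

The frequencies certainly coincide, but nobody should treat that as proof of what causes the increase. Periodic modulation of the envelope response could also create neighboring peaks. The evidence is narrow, so check the direction with your own rates, electrodes and listeners.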